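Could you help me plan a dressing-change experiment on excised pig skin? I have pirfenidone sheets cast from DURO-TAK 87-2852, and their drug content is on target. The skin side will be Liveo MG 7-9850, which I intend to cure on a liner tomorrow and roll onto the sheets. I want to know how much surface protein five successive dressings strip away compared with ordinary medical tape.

First, change the assembly: spread the silicone on the acrylic while liquid and cure it there. Precured gel bonds weakly and may remain on the skin, hiding the protein you meant to collect.

Dry the sheets to below 1% residual solvent, apply 15–20 mg/cm² of mixed silicone, and heat at 80 °C for 20 minutes. Leftover solvent and thin coats risk incomplete cure, with 10 mg/cm² being borderline. Evidence against lamination is limited, so peel spare dressings to check your own materials. Start the tape comparison once nothing smears or transfers.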